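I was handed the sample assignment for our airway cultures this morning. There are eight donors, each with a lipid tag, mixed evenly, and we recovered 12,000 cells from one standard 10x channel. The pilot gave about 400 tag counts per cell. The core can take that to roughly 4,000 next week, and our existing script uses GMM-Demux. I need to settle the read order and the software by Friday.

My instinct is to accept, but GMM-Demux can get worse past an optimal depth, throwing out real singlets as doublets. We already exceed the roughly 100 counts that usually suffice. Unless the tags look noisy, I will decline and use deMULTIplex2 or CellBouncer's demux_tags.

I need an expectation that owes nothing to tags. At 0.8% per thousand recovered cells, total doublets should be near 9.6%. Seven eighths will mix donors, making 8.4% visible. Sequencing cannot change the true rate.

The evidence is too narrow to supply a universal optimum, so I will sample 0.1%, 1%, 10% and 50% of tag reads, three times each. I will run GMM-Demux and the replacement on identical barcodes at each level and at full depth. A climb beyond 8.4% would suggest overcalling, particularly if several genotype demultiplexers agree that the added doublets contain one donor.

I will also make sure the replacement neither misses doublets nor leaves too many cells unassigned. If we do resequence, I must repeat everything, because a flat curve now guarantees nothing at 4,000.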